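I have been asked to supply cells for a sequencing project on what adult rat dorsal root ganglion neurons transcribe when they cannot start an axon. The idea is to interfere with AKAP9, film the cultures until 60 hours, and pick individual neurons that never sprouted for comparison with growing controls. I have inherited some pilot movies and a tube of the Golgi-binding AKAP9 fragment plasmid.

First I must replace the fragment with BFP-marked CRISPR knockout of AKAP9, nucleofected before plating. The fragment serves for measurements at 24–36 hours, but later it erodes viability, so picking axonless cells could give me a transcriptome of dying neurons. Knockout should lower the protein by 48 hours and keep initiation blocked through my collection time. That timing rests on little evidence, so I will stain a sister dish at 48 hours. I will pick only viable blue cells, once I know their survival matches that of non-targeting controls.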